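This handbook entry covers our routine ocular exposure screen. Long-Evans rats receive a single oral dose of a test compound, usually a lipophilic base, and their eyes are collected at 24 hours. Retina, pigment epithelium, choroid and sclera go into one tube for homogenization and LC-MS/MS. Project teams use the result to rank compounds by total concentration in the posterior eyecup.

1. Dissect the eye fresh and keep the entire posterior cup. A 90-minute formalin fixation is useful when retina is reported separately, because traces of drug-laden pigment can overwhelm its own content. Here all the layers share a tube, so transfer among them cannot change the answer, and fixation is unnecessary.
2. Cut around the limbus and remove the cornea, lens, iris-ciliary body and vitreous. Ciliary remnants can add drug, while leftover vitreous adds weight.
3. Trim away muscle and fat, blot, weigh and freeze promptly. Consistent handling keeps the weights comparable and limits degradation.
4. Homogenize thoroughly in a solvent shown to recover the compound from melanin, since incomplete extraction would push strong binders down the ranking. To test a solvent, incubate 1 µM compound with 1 mg/mL melanin for two hours, spin, and extract the pellet.
5. Divide the amount found by the wet weight and rank the compounds as usual. Label the value as total posterior eyecup concentration, because it includes bound drug from every layer.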